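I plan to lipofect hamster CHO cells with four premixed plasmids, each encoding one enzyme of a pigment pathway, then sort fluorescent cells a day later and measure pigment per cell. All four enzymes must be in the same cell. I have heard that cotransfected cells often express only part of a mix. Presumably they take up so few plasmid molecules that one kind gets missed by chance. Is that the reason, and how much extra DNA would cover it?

Most people would first quadruple the DNA and lipid. In A549 cells given Lipofectamine 2000, that raises plasmid copy number and leaves co-expression no better. With matched backbones and an unoptimized protocol, about a third of expressing cells detectably express all four plasmids after a day, at either dose.

A simple shortage does not fit, since even cells expressing nothing average thousands of copies. The real reason is unsettled. Those copies need not all be in the nucleus, and some cells that look partial could be making a reporter below the detection limit.

You can work out what to measure without a mechanism. Sorting on one marker collects cells that show the whole set, in proportion p, along with cells that do not. If their average pigment contents are C and R, you measure

mean pigment = pC + (1 − p)R.

If R is near zero, you get pC when you wanted C. The marker alone cannot reveal p, and the A549 proportions may not carry over to CHO cells, so run a pilot:

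1. Put eCFP, eGFP, mOrange and mCherry on the four plasmids, one apiece.
2. Lipofect the mix at 2 µg of total DNA per million cells.
3. Transfect each plasmid singly to obtain spectra for unmixing.
4. Prepare four mixes that each omit one plasmid, and use each to set the gate for its missing color.
5. At your intended sorting time, calculate p = cells positive for all four ÷ cells positive for your intended marker.
6. Divide the number of complete cells you need by their fraction of all cells to find how many to put through the sorter, allowing extra for losses.

A four-color sort identifies complete cells, though it may not improve the pigment measurement over a good single marker. Decide beforehand what p you can accept. Sort on one color if the pilot reaches it, and on all four if it falls short.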